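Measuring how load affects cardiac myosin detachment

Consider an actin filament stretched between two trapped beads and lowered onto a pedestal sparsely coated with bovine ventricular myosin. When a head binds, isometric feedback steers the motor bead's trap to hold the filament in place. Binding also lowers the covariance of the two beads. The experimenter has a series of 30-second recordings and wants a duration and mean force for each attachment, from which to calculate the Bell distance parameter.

A rise in covariance does not always mean release. Under feedback, rises lasting a few milliseconds can occur during attachment and reach the unbound level. Counting them as detachments adds a false rate to the true one, which matters most where detachment is slow and so flattens the load dependence.

Choose the shortest window that separates the states, usually 8–15 ms, and fit two Gaussians to each recording's covariance. Locate passages from the unbound mean to the bound mean and back, timing their edges at the threshold of least overlap.

The essential step comes next. Unite consecutive candidates only when the interval between them is less than two windows and motor-bead force fails to regain baseline. Brevity alone would also unite true rebindings.

Only afterward should events shorter than two windows be removed, with that cutoff included in the fit. Average force over each event, omitting 2 ms at either end, and subtract the relaxed baseline after final release.

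The interval limit is a working rule, so vary it and compare the fits.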